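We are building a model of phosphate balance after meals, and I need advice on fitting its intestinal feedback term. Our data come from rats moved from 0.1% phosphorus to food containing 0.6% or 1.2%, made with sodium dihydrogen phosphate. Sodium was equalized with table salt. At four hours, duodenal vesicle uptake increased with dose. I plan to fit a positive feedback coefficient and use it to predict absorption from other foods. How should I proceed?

First obtain uptake data from diets of equal pH, because the sign of your coefficient may depend on it. About 80% of dihydrogen phosphate gives up a proton at blood pH, so your top dose adds around 280 mmol of acid per kilogram. Table salt supplies no equivalent. Acid and phosphate rose together, and no fit to these data can separate them.

1. Reformulate using a dibasic molar fraction of 1/(1 + 10^(pKa − pH)), with pKa near 7. For pH 7.2, starting amounts per kilogram are 18.9 g K2HPO4 plus 8.1 g NaH2PO4 for 0.6% phosphorus, and 41.3 g plus 17.7 g for 1.2%.

2. Prepare identical water slurries of the base and both blends, and adjust the diets until their readings agree. Keep your original top dose as an additional arm.

3. Equalize sodium and potassium or add controls, as the richer blend contains almost 2% potassium. Measure urine pH and bicarbonate in blood to detect remaining differences in acid load.

4. Fix the feeding schedule and the delay before sampling. Scheduled meals can change the response, and a long fast can erase plasma differences while transport differences remain.

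5. Use phosphorus actually eaten as the model input. Rats switched to low phosphate can eat considerably more food.

6. Verify reduced renal uptake and increased urinary phosphate, then assay intestinal transport directly. Transporter abundance is an unreliable substitute.

If uptake climbs with both formulations, a positive phosphate term is supported. If it climbs only with the acidic one, fit the matched data and treat the original curve as specific to NaH2PO4 diets.

You need this check because the evidence for a reversal is sparse, findings differ among labs, and acidity has not been shown to cause it. Finally, do not extrapolate beyond your sampling time, and obtain separate data for paracellular absorption, which vesicles cannot measure.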